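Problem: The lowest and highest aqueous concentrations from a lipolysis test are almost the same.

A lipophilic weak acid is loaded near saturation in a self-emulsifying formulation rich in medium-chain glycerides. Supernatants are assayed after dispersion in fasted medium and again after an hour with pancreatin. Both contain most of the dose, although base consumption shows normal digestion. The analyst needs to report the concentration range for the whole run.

Repeat the run with a sample taken about 5 minutes after enzyme addition, and inhibit its lipase immediately. Drug can leave the aqueous phase early in digestion, collecting in dense oil and precipitate, and then return over the hour. Two similar readings may therefore sit on either side of a deep trough.

Retain the sample taken just before enzyme as the likely maximum. A high reading there is real, because finely dispersed droplets stay in the supernatant.

Centrifuge all tubes the same way, such as 9,800 g at 37 °C for 15 minutes. Do not aspirate the drug-rich layer just over the pellet. Measure an uncentrifuged aliquot and express each result as 100 × aqueous concentration / total concentration, corrected for enzyme and titrant volumes.

If the new sample is also high, check an earlier time and 10, 15 and 30 minutes before concluding that the profile is flat. Timing evidence covers only one acid and its salts, and surfactant-rich blends may show just a slight decline.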